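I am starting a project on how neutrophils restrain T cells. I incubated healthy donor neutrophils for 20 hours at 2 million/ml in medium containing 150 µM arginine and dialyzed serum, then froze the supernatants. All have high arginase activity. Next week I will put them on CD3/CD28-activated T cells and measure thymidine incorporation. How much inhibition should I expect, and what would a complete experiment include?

Expect increased proliferation, possibly severalfold, because you harvested at 20 hours. Neutrophils release a small stimulatory factor within minutes, while arginase needs about 48 to 72 hours of conditioning to win out. Your enzyme assay reports capacity under optimized conditions, and does not show that transferred enzyme will exhaust arginine before the T cells divide.

Build the experiment around harvest time.

1. Collect fresh supernatants at 30 minutes and 24, 48 and 72 hours, using 0.25, 1.25, 2.5 and 5 million neutrophils/ml. Test your frozen samples alongside them.
2. Make every condition with and without 1 mM nor-NOHA, present from the start of conditioning. Include inhibitor-only and arginine-free controls.
3. Measure arginine at harvest and after T cell culture. A fall to a few tens of micromolar at harvest fits strong suppression, but there is no exact cutoff. Dividing T cells also use arginine, so a low final value alone proves little.
4. Activate the T cells for 48 hours, then pulse with labeled thymidine for 16 hours. Divide counts by the same donor's activated medium control, and confirm increases by dye dilution.
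5. Read the inhibited arm as the available stimulation and the gap between arms as the effect of arginase. The crossover is where the uninhibited ratio drops below one.
6. Verify suppression with a second inhibitor or 500 to 1,000 µM arginine. Rescue should overshoot the control because the stimulant remains.

You should see enhancement through 24 hours, suppression around 48, and little or no division at 72, although the sparsest cultures may never suppress.

These timings come from a single laboratory, so rely on your own curve. The factor is unidentified, and activation during isolation may contribute to its release. It might also supply something dialyzed serum lacks, so repeat key conditions in complete serum. Direct coculture, deliberately activated neutrophils and tumors would each need separate testing.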